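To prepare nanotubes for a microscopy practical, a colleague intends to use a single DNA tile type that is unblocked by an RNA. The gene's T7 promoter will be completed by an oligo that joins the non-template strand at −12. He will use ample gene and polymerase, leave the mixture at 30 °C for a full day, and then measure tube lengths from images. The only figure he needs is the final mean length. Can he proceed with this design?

The strand that carries a −12 nick affects how soon an oligo-completed promoter delivers its RNA. A break in the non-template strand, as in this plan, gives slower transcription than a break in the template strand, and tile release at 30 °C takes about twice as long. That matters when a switch has to respond quickly, or when two tile types are activated in turn and their timing decides whether they mix. In those cases one chooses the strand deliberately and compares time courses.

Here there is one tile type, plenty of gene and enzyme, and a whole day before the only measurement. Under such conditions the slower release costs a small part of the incubation, and either design reaches a comparable mean length. Redesigning the gene or collecting kinetic curves would not improve the number he needs, although his images will say nothing about how fast the switch was.

He should keep the design, incubate for the day and measure the tubes as planned.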